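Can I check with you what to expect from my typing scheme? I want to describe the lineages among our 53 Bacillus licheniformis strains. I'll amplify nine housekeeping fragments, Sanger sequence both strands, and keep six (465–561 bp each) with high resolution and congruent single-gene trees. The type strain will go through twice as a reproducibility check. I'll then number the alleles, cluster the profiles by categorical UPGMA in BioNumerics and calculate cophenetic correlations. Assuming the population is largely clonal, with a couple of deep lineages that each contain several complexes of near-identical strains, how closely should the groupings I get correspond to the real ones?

In a largely clonal population, all six loci share one history. Strains within a complex will usually match at five or six loci, related complexes will tend to retain some common alleles, and deep lineages will share few or none. Categorical UPGMA follows that gradient.

Allele numbering does count one substitution the same as twenty. To scramble your groups, though, it would have to make close relatives share fewer alleles than distant ones, which is unlikely with little recombination and near-identical strains within complexes. What you lose is depth, because distances saturate once all six loci differ. Long branches therefore won't measure divergence, and a complex sharing no alleles with any other would need its sequences to place it.

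Your duplicate type strain should give identical profiles, and the cophenetic correlation should be high, indicating that the tree represents the profile distances well. Expect your groupings to correspond closely to the real ones, with the deep lineages forming the main clusters and the clonal complexes sitting as tight groups within them.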